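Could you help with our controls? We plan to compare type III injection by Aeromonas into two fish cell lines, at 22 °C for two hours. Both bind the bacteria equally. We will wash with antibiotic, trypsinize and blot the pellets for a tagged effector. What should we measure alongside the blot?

You are assigning everything left after a treatment to one process. Other processes can add to such a figure, and unequally between samples. Drug disappearance from microsomes, for instance, includes non-metabolic loss that varies between preparations for unexplained reasons and can pass for metabolism.

Here, trypsin would also spare effector from engulfed bacteria, so the line that engulfs more might falsely seem better injected. For Aeromonas, that is a suspicion to test.

Equal binding doesn't guarantee equal uptake, so count internal and external bacteria separately instead of pooling them as colonies. On matched slides, stain external bacteria, then fix, permeabilize and stain all bacteria in a second color. Score about 150 cells per condition. If the bands follow internal counts, report cell-associated effector and leave injection unresolved.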